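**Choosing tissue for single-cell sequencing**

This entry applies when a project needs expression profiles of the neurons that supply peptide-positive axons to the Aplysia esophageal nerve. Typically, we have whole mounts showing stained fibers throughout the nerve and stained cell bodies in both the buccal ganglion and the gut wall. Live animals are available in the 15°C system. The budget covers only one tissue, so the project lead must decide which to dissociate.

1. Under anesthesia, tie one esophageal nerve tightly with 6-0 silk, midway to its first branches, and close the wound. This separates each axon's far end from its cell body.
2. **Return the animal to its tank for 72 hours before fixing.** The useful change probably depends on degeneration. An overnight wait based on transport speed can show nothing, and two days is unreliable.
3. Immunostain the tied and opposite nerves together. Only the intact nerve tells you whether a segment has gained or lost signal.
4. Find the depleted segment and choose the tissue across the knot from it. Ganglion-side loss points to the gut, and gut-side loss points to the ganglion. Do not require buildup, which may be absent.
5. Postpone ordering libraries if neither side fades. Support for this interval is limited to one peptide, so try a longer one.
6. Confirm the cells with biocytin backfills and immunostaining in several preparations. Small neurons often fail to fill, and sequencing cannot reveal that you chose the wrong source.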